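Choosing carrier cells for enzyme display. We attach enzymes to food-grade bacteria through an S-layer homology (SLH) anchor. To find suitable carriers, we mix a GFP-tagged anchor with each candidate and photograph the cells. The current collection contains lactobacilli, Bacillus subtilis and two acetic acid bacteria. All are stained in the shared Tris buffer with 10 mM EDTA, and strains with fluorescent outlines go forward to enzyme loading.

The shared buffer contains EDTA, which releases lipopolysaccharide and disrupts S-layers. It may strip away the very surface that would hold the anchor, causing you to discard a usable carrier.

1. Divide every candidate culture in two. Include the acetic acid bacteria, because Gram-negatives lacking the usual SLH wall polysaccharide may still bind.
2. Stain one half without EDTA and the other with 10 mM EDTA. Keep everything else equal so that differences reflect the treatment.
3. Run GFP alone and an anchor mutant shown not to label its native host. These check whether surprising signals depend on the binding site.
4. Wash twice and score cells that look intact by phase contrast, since debris can collect probe.
5. Choose carriers from the untreated halves, which represent native surfaces. Keep a strain even if EDTA abolishes its signal.
6. Retest strains previously rejected in EDTA alone, because their status is unresolved.

Evidence for this loss is limited to one domain, so let your own pairs show whether it affects this anchor.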